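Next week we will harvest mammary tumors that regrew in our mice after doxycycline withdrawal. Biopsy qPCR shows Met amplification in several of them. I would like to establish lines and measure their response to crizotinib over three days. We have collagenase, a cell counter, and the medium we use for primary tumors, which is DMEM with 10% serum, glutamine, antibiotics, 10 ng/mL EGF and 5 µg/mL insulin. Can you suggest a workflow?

Most people would use that medium unchanged, reasoning that well-known MET-amplified human lines signal on their own. Yours may still depend on hepatocyte growth factor (HGF). Without it they could stall, leaving crizotinib so little growth to prevent that they seem unresponsive.

On harvest day, put most of each amplified digest into your medium with 250 ng/mL recombinant HGF and no doxycycline. Keep the EGF. Grow the remainder without HGF, and divide any untyped tumor between both media.

During early passages, check that Met copy number matches the tumor. Freeze stocks, then find the lowest HGF dose that maintains growth and amplification.

For the assay, cross HGF or no HGF with vehicle or 500 nM crizotinib, and include a non-amplified line. Work out doublings as log2(day 3 count/day 0 count). Read the drug effect within each medium, treating any comparison with a stalled control as uninformative about resistance.

The direct evidence is narrow, and not every lab sees this dependence. Use your parallel cultures and phospho-Met responses to decide which lines keep the supplement.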